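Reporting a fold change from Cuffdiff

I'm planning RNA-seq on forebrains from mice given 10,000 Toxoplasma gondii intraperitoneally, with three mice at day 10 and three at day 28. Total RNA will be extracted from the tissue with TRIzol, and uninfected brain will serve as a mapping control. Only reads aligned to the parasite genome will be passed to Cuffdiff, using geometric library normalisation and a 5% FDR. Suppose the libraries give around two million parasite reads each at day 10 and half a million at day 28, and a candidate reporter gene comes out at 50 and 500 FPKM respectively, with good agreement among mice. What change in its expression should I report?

The fourfold fall in parasite reads might seem to inflate the day 28 value, but correcting for that is the purpose of normalisation. Because only parasite reads enter Cuffdiff, geometric scaling compares the gene with the typical parasite gene in each sample. Stage conversion changes many transcripts, but most would have to shift severalfold in one direction to overturn a tenfold difference.

The counts should also be adequate. For an illustrative 2 kb transcript, the values correspond to roughly 200 reads per mouse at day 10 and 500 at day 28, so counting noise is small beside the effect.

Misaligned mouse reads would weigh more heavily in the smaller parasite libraries. However, a constant host background at comparable total depth would give only about a fourfold apparent rise, and would have to supply much of this gene's signal. That is unlikely with ordinary read lengths and a parasite-specific sequence, and the uninfected brain control checks it directly.

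The result to report is an approximately tenfold increase from day 10 to day 28, a log2 fold change of about 3.3, together with Cuffdiff's q-value. It should be described as expression relative to the parasite transcriptome, rather than transcript abundance per brain or absolute copies per parasite. No further correction for the difference in parasite read totals is needed.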